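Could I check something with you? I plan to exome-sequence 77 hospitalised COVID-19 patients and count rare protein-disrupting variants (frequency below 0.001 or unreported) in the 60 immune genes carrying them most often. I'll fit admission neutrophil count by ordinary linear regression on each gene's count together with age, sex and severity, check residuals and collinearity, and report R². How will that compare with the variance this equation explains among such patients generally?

Let's follow the sample to the equation and see what each step adds. EDTA prevents clotting but lets neutrophils slowly deteriorate, which matters little for a prompt admission count. Tubes and purification beads lose some DNA, shearing can oxidise bases, and capture and PCR favour some fragments. These can create or hide an occasional rare call, but with ordinary depth and filtering we expect modest measurement noise, affecting new patients too.

The fitting step adds much more. We have 60 gene counts and three covariates, making 63 predictors for 77 people and leaving 13 residual degrees of freedom. If none had any relationship to neutrophils, our expected R² would still be 63/76, or about 0.83. Because the variants are rare, some gene coefficients will rest on just a few carriers and largely absorb their individual quirks. Residuals can look tidy and collinearity acceptable while this happens. Choosing genes by variant frequency avoids selecting on the outcome, but does nothing about the number of coefficients.

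Now we carry those coefficients to new patients. With well-behaved predictors, squared prediction error would be roughly 1 + 63/12, or six times the true residual variance, and sparse counts could make it worse. Merely to match guessing the mean, we would need the underlying relationship to explain about 85% of the variance. That is implausible for a count so affected by illness timing, steroids and secondary infection.

So we should expect a reported R² of roughly 0.8 to 0.9, greatly overstating general performance. In new patients this equation will probably explain nothing useful, with a negative predictive R². We should use one prespecified burden score or ridge regression, cross-validate with gene selection and tuning inside the folds, and compare against age, sex and severity alone. That held-out improvement is the figure to report, with adjusted R² only as a noisy supplement.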